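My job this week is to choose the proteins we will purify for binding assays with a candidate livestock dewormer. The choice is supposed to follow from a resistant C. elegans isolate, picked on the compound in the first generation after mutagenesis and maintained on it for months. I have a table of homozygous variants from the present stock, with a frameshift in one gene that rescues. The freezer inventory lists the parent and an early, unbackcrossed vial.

I should sequence that early vial and the parent, keeping heterozygous calls, before committing to any proteins. My table could be missing the most useful one.

A rescuable frameshift is probably recessive, so why did an F1 with one copy survive? It might also have had one broken copy of an essential subunit of the same complex. Once the frameshift became homozygous and sufficient, months of selfing could have erased that second allele. Rescue of today's stock cannot rule this out.

I will therefore keep protein-altering and splice variants in essential genes, without demanding read fractions near one half or persistence in later stocks. After mapping, each candidate gets RNAi in wild type on the compound, although a negative will not clear it. I will also recreate the frameshift. If its heterozygotes match the founder, one gene is enough. Otherwise I will score many double and single heterozygotes at the screening dose, keeping lethal alleles balanced.

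There is little evidence on how common this is, so a second protein joins the purification list only if the crosses support it.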